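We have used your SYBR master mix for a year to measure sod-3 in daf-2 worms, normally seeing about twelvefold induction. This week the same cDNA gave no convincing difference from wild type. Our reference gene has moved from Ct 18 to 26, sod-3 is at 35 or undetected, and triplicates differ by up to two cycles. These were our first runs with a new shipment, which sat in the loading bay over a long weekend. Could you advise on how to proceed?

The likeliest cause is master mix damaged in the loading bay, so please set that shipment aside. An eight-cycle delay in your reference equals roughly 250-fold less apparent template, pushing sod-3 to the detection limit, where replicates scatter. These runs therefore can't tell you anything about induction.

To confirm, run the new mix beside an old or borrowed tube on one plate, using the same reference primers in triplicate. Test both your cDNA and a trusted template, such as a diluted plasmid or purified amplicon.

If only the new mix is late, it needs replacing. If the cDNA is late with both mixes but the control template works, remake the cDNA and store it in aliquots. If everything is late, prepare fresh primer dilutions and check the programme, particularly the hot-start step and SYBR detection settings. Also check that the new label matches your usual formulation, including its ROX level.

Please send us the order and lot numbers, delivery dates, and amplification and melt curves from before and after the change with a replacement request. You needn't wait for the comparison if you have no other mix. When fresh mix arrives, store it promptly as labelled and check that the reference is back near Ct 18 before using valuable samples.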